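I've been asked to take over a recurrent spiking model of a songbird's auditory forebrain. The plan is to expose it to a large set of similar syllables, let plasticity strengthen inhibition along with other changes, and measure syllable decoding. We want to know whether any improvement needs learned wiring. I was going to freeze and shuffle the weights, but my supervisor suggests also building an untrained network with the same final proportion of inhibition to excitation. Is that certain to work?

As a test of whether the final balance is enough to give the gain, yes. Without it, I could watch the shuffled network fall to chance and wrongly conclude that learned wiring was essential, when I had only broken one network.

I can't assume that the control will recover the gain here. It recovers nearly all of it in simulated integrate-and-fire networks classifying three stimuli near ceiling, with inputs strongly favoring plasticity. My many similar syllables make a harder task, so I need to run the comparison.

First, I'll measure the balance before and after training. For inhibition and excitation separately, I'll multiply mean peak conductance, including the weights, by decay time and by the absolute difference between resting and reversal potentials. Inhibitory strength divided by excitatory strength gives g.

Second comes the step that matters most. I'll draw entirely new weights from the initial distribution and multiply the inhibitory ones by final g divided by initial g. Plasticity stays off, so this network has the trained balance without having learned anything.

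Third, I'll feed identical syllables to the initial, trained and matched networks. Each gets a readout trained from scratch and scored on held-out responses, and I'll repeat this across several seeds.

Fourth, I'll compare the gains over baseline. If the matched network falls well short, I'll also match every connection type's mean strength, along with firing rates, irregularity and synchrony during the syllables. Any gap left after that might come from the arrangement of weights, their distribution or ongoing plasticity, so I won't assign it to wiring automatically.

Even full recovery wouldn't tell me how the trained network operates or why a shuffled one fails. It would answer the question I was given, though. I'll build the matched network first, and report whatever portion it recovers as not requiring learned wiring.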